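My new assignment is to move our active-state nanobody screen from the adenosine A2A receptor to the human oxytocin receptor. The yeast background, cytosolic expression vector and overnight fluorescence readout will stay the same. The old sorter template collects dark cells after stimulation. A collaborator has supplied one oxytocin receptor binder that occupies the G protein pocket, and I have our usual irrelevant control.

I cannot assume the old gate transfers just because the pocket is the same. Some pairs inhibit, but others raise stimulated output twofold to over tenfold with normal baseline, probably because improved surface delivery outweighs G protein competition. Few examples exist, so I will test ours. I will titrate oxytocin with the binder and control in our vector, then take background-subtracted ratios at zero and maximal dose. Inhibition means keeping the template. Enhancement means collecting bright stimulated cells, followed by an unstimulated sort for baseline cells.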